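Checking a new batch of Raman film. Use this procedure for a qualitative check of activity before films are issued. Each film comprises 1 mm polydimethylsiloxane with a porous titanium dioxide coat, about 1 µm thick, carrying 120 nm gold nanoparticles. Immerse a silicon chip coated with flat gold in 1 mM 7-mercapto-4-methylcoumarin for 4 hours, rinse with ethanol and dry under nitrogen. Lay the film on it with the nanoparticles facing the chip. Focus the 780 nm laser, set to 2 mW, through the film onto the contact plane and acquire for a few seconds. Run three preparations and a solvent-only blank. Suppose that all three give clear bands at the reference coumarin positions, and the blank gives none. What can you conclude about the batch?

Let's draw the stack from the top: silicone, porous titania, gold particles, a coumarin layer bound through sulfur, and flat gold. After the ethanol rinse, we have roughly a monolayer, so very few molecules sit in the laser spot.

Could we see those molecules even if the film were inactive? The coumarin absorbs in the ultraviolet, far from 780 nm, so we get no useful molecular resonance, and flat gold gives little enhancement. At 2 mW for a few seconds, an unenhanced monolayer should be well below clear detection. We would need substantial leftover crystals on all three chips, which is unlikely after rinsing.

Could the film supply the bands itself? We focus through a millimetre of silicone, which has its own Raman spectrum, and the titania may contribute too. But both are present in the blank, and the blank has no bands at the coumarin positions. That explanation fails.

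Now we look at where the particles meet the chip. A gold particle close to a gold surface creates an intense field in the gap, so the chip probably contributes considerably to the enhancement. That would matter if we were quoting an enhancement factor or promising the same sensitivity on a nonmetallic surface. Here we are asking only whether the film is active in a standard test. Those gaps exist only if the film carries accessible particles and brings them within nanometres of the molecules, so a film with missing or buried particles, or poor contact, would still fail.

We can conclude that the sampled films give surface-enhanced Raman signals and that the batch passes its qualitative activity check. We can issue it, recording the result as positive for 7-mercapto-4-methylcoumarin on flat gold at 780 nm.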